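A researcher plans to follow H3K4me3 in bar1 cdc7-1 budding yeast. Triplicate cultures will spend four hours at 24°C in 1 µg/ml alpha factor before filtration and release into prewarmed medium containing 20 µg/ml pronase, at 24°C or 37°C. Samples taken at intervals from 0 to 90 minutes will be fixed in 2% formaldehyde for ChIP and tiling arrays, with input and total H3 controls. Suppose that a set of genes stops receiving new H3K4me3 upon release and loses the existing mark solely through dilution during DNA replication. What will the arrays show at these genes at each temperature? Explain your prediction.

I'll follow a marked H3 molecule from the arrested G1 cell onward. By assumption, it is neither demethylated nor lost through turnover at these genes. Filtration and pronase remove alpha factor, so cells pass Start at both temperatures. At 24°C, Cdc7 fires origins, and the old histones are shared between two daughter duplexes alongside new, unmarked H3. At 37°C, origins should not fire, so the old histones stay undiluted.

Could the block leak? A large share of cells would have to replicate these genes within 90 minutes to make the curves look alike. If a tenth did so, the mark per H3 would fall by only about 9 percent. Prewarmed medium and the interval between release and origin firing should allow the mutant kinase to be inactivated, so I expect little escape. Flow cytometry of DNA content would confirm that.

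Next the histone is crosslinked, immunoprecipitated and represented by its DNA on the array. Replication leaves the number of marked histones unchanged but doubles input DNA and total H3, so either ratio halves. Arrays report relative enrichment, however, and the rest of the genome is diluted too. That could soften the drop during S phase, but hiding it throughout would require other active genes to fail to restore their mark. They continue to receive methylation, so the difference should emerge. Heat shock at 37°C will alter the mark at responsive genes, but should shift the overall baseline only modestly.

At 24°C, I therefore expect H3K4me3 at these genes to hold initially, fall as they replicate, roughly 30 to 60 minutes after release, and level off near half its starting value, or about one log2 unit lower. Early-replicating genes should fall first, and 90 minutes is unlikely to allow a second halving. At 37°C, it should remain near its arrested level throughout, because without replication there is no dilution. Total H3 per unit DNA should stay roughly constant at both temperatures.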